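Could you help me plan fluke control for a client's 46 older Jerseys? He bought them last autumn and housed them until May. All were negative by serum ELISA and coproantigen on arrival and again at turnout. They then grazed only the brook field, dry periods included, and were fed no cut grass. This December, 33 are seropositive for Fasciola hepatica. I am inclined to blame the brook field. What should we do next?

Go ahead and treat the brook field as the source. Positive older cows can mislead when untreated infection from their youth may still be sustaining antibodies years later. Yours were negative on both tests after a winter indoors, then seroconverted with only one grazing exposure, so these infections belong to this season and this field.

Fence off its wet margins or graze elsewhere in late summer and autumn. Treat the cows during housing with a flukicide authorised for their stage of lactation, observing milk withdrawal periods, and follow the bulk milk antibody trend.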